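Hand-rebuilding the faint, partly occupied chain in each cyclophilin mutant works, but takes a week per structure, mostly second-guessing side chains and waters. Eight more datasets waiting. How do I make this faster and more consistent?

Stop rebuilding it. Place a good copy of the protein into the faint density and restrain it to stay that way, since weak density can locate a known fold but rarely justifies independent side chains or waters.

1. Make one template from the best fully occupied chain in your highest-resolution structure. Strip the waters and alternate conformations, and superpose it on your best hand-built faint chain.
2. For isomorphous datasets, match the indexing to that structure and copy its free reflections, extending the set if needed. Finish the strong chains first, with the faint region empty, and save that difference map as evidence.
3. Add the template, make the mutation and refine it as a rigid body.
4. Refine with reference-model torsion restraints in phenix.refine, or ProSMART restraints in REFMAC, releasing the mutated site and any contacts that clearly differ.
5. Use one occupancy for the chain, with one TLS group and tightly restrained or grouped B factors. Start from both 0.3 and 0.7 to check convergence, because occupancy and B trade off.
6. Keep automatic water picking away from this chain. Add a water only if it has clear difference density, sensible hydrogen bonds and preferably a counterpart on the strong chain.
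7. Inspect once, changing a rotamer only where peaks above about 3.5 sigma show a clear alternative. Otherwise keep the template and say so in the methods.

Try this first on a mutant you have already finished. If Rfree is within about half a point of the hand-built result and the difference map is no worse, script the other eight. Fix your viewing contour in electrons per cubic ångström, at roughly the usual level multiplied by the occupancy.

If the chain overlaps its own symmetry mate at occupancy near 1/n, and twinning, wrong symmetry and a missed superlattice are excluded, consider building it once at full occupancy in a temporary n-fold supercell. Reindex and extend the free flags to unmeasured reflections, so REFMAC fills them in and separates the densities. Keep the translated strong chains identical. The map is model-biased and the method uncertain beyond one-third occupancy at about 1.6 Å, so collapse to the true cell and check Rfree and difference density before reusing the model.

If a cell has changed appreciably, place the template by molecular replacement with the strong chains fixed. If a loop really moves, rebuild just that loop against an omit map. Base conclusions about the mutations on the strong chains.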